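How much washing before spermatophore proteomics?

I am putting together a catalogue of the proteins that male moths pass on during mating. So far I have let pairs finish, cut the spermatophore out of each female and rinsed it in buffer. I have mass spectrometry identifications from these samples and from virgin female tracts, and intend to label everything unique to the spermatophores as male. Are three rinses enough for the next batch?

Best answer: Rinsing cannot guarantee removal of female material from something that formed inside her. Your subtraction will also discard proteins that both sexes make.

Try having the spermatophore form outside her. In *Spodoptera exigua*, a male that has started one will finish it without his partner.

Pair virgins in the dark period and note when they couple. After five minutes, ease them apart and take the female away. Leave the male alive in a clean container until his spermatophore is complete, then collect it with clean forceps. Snap-freeze promptly and extract with protease inhibitors. Cleavage can still occur in these samples, which points to his own proteases, so allow semi-tryptic peptides in your search.

Begin with a few pairs to learn the completion time and compare the bulb, neck and filling with natural specimens. If males of your species do not continue, dissect immediately after normal mating instead.

The protein evidence covers just one protein, and purity is inferred. Check your catalogue against natural spermatophores and virgin tracts of both sexes.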